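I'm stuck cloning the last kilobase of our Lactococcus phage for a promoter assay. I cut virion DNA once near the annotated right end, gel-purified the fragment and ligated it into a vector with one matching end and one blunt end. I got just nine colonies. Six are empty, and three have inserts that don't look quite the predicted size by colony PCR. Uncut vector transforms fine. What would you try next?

My best bet is that the phage end isn't blunt. Many lactococcal phages have cohesive ends with 3' overhangs, which won't ligate to your blunt vector end. For a promoter assay, I'd simply amplify the region with a proofreading polymerase, add a different restriction site to each primer, and clone directionally.

If you need the native end, heat the DNA to 70°C for ten minutes and chill it to separate the ends. Polish with T4 DNA polymerase (1 unit per microgram, 100 µM each dNTP, 15 minutes at 12°C), clean up, and only then digest. This removes any 3' overhang. Dephosphorylate the vector to reduce empties, and include a vector-only ligation.

Meanwhile, sequence your three inserts. Different endpoints suggest you caught broken molecules, or that the phage packages by headfuls and has no fixed right end, in which case use PCR. Internal deletions suggest promoter toxicity, common with AT-rich DNA in E. coli. For that, use a low-copy vector with terminators at 30°C, or clone directly in Lactococcus.

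If yours is a small phi29-like phage, a terminal protein would block ligation even after proteinase K, and PCR avoids that too. Before designing primers, check whether your promoter region continues across the joined genome ends.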